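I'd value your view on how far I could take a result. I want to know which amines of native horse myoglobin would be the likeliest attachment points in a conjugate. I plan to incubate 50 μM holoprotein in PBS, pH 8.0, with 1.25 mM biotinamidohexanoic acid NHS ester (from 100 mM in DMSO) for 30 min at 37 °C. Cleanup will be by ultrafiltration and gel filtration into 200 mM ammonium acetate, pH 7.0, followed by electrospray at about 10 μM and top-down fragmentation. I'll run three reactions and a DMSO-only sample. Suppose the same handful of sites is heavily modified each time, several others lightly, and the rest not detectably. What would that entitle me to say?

Horse myoglobin has 19 lysines plus its N-terminus, so you have 1 mM amine and only 1.25 ester molecules per amine, some of which will hydrolyse. Sites will compete for reagent, and your uneven pattern should reflect their accessibility and local pKa.

Could that many bulky, charge-neutralising labels dislodge the heme, leaving you mapping apoprotein? That would require substantial loss during the 30 minutes of labelling. But the heme is held mainly by His93 coordination and a hydrophobic pocket, while the lysines lie on the surface, where a flexible label can point into solvent. Acylating Lys45 could remove a salt bridge to a heme propionate, but that is a small part of very tight binding. Myoglobin is also comfortably stable at pH 8 and 37 °C, and 1.25% DMSO is mild. I would expect the heme to stay put, and your intact spectra under gentle source conditions will show it anyway, as an extra 616 Da on the labelled species.

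So, wherever your fragments resolve individual residues, you can group the sites as highly reactive, weakly reactive or not detectably modified under these conditions. With three reactions agreeing and a clean DMSO control, you are entitled to say that the heavily modified handful are the most reactive amines of native holomyoglobin, and the likeliest attachment points for a conjugate made with this or a similar NHS ester.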